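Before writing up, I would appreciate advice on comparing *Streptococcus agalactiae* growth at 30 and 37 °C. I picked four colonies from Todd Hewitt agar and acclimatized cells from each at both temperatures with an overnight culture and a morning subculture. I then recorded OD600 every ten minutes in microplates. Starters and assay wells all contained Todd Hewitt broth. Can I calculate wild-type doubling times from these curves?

Yes, the standard analysis is appropriate. Acclimatizing this organism can change its genotype when the precultures are in chemically defined medium, where one to three overnights may enrich mutants of *fabT*, the gene for the fatty acid synthesis repressor. Your cells were in Todd Hewitt from colony to final reading, so they never met that selection. You have no need to repeat the precultures or add sequencing.

Subtract the sterile broth blank and plot the natural logarithm of OD against time. For each well, choose the straight region above the reader's noise and before growth begins to slow, applying the same rule at both temperatures. Its slope is the specific growth rate, and doubling time equals ln(2) divided by that slope. Check the residuals for curvature, and narrow the window if necessary.

Average any technical wells so that each colony contributes one value per temperature. Then report the mean doubling times, along with the mean paired difference and its confidence interval. State in your methods that starters were grown at the assay temperature.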